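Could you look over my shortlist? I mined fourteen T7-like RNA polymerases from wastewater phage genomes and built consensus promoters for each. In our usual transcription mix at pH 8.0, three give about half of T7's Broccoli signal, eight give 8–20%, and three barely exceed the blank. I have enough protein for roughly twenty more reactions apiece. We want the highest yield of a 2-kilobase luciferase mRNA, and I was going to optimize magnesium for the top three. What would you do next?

Cutting to three now could discard your best producer. A mined polymerase can have a narrow optimum around pH 6.5 and show only a half to a sixth of its output in T7 buffer. Few enzymes have been characterized this way, so test yours directly.

Spend your protein on pH first. Repeat all fourteen, plus T7, at 37 °C in 40 mM MES at 6.5 and HEPES at 7.5, measuring pH in the warm, complete mix. Don't compromise on 7.0, where most of the improvement can remain hidden, or jump to 6.0, where activity may collapse.

Dilute the products into the same neutral dye buffer so that Broccoli responds equally. Score each enzyme as its highest blank-corrected reading over T7's highest. Before abandoning anything weak but active, cover pH 6–9 in half units. Magnesium comes afterward.

Finally, have the leaders make your luciferase mRNA. Compare purified mass times the intact fraction from denaturing electrophoresis, because a bright short reporter does not guarantee complete long transcripts.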